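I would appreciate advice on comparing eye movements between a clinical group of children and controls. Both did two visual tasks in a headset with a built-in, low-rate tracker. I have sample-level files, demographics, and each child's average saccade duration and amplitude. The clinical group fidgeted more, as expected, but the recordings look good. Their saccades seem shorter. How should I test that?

Most people would exclude recordings beyond a quality cutoff and compare the rest. That can leave the groups unequally tracked. Saccades last only a few samples, so even losses below 1% can distort them if gaps cluster around eye movements.

For each task, do the following.

1. Find every child's percent invalid samples in the analyzed period. Run a rank-sum test between groups and plot both outcomes against loss.
2. Fit `outcome ~ group + age + sex` to the child averages.
3. Most importantly, refit with `+ percent_invalid` as a continuous slope. Fidgeting may belong to the condition, but a saccade clipped by fidgeting has still been measured wrongly.
4. Present both group coefficients and the slope with confidence intervals, noting whether the effect shrank or merely became less precise.
5. Verify that the groups' losses overlap, since adjustment fails otherwise, and repeat without any dominant recordings.

Call the finding robust to loss only if it persists. Otherwise, describe it as inseparable from tracking quality. Loss may also follow symptom severity, so you will not have proved an artifact.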